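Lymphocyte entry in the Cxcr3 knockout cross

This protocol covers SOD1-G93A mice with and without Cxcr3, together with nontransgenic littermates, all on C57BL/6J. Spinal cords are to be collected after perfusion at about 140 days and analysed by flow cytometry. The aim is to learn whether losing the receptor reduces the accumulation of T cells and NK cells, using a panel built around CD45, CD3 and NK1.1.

1. Find out what the NK gate contains before comparing genotypes. Backgate single, live CD45+CD3−NK1.1+ events from each group onto CD45, CX3CR1 and F4/80. In symptomatic SOD1-G93A cord, at least one panel stains microglia and other myeloid cells for NK1.1 more often than in wildtype. The usual gate does not reject them, so a myeloid change could pass for altered lymphocyte entry. Findings are mixed across laboratories, so run this on pilot cords, including knockouts.

2. Stain every sample for CX3CR1, F4/80, CD11b and NKp46 alongside the core markers. CD49b can replace NKp46. Use Fc block and a viability dye, but remember that the myeloid staining can persist with both.

3. Prepare NK1.1 fluorescence-minus-one and matched isotype tubes, because each population has its own background. Stain spleen to show where real NK cells fall.

4. Read NK1.1 separately in microglia (CD45-intermediate CX3CR1+), other myeloid cells (CD45-high F4/80+) and lymphoid cells. Do this even when the totals look alike, because myeloid staining can increase without a significant rise in the gate's share of CD45+ cells.

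5. Decide whether to recount. If the gate holds few myeloid events in every group, this problem is not affecting it. If any group has many, start by excluding them from all groups and counting again. Remove them even if their signal is no higher than background, since they are not NK cells in either case.

6. Never exclude on CD11b alone. Mature NK cells express it, and you would lose cells that you set out to measure.

7. Confirm the remaining events with the second NK marker, so that their identity does not rest on one antibody.

8. Compare the genotypes. Report that receptor deletion changes NK accumulation only when the difference holds in the confirmed, nonmyeloid population.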